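A medicated gel film is meant to release its drug steadily. Yet when a slowly disintegrating film is packed with more amorphous nanoparticles of a poorly soluble drug, it can release a smaller total mass. The particles probably dissolve faster than the drug can escape, so it precipitates inside.

Microscopists repeat a small tag to brighten a protein, since each copy should glow on binding a partner fragment. With one green tag, four copies are barely brighter than one, probably because their oily residues cling together and exclude the partner.

In both cases, crowding a material that tends to clump defeats the expected gain.

**Exercise**

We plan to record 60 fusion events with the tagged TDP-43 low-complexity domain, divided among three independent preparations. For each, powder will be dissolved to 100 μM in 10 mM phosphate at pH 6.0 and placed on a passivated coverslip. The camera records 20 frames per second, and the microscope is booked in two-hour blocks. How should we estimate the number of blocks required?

**Solution**

Any estimate assumes that a sticky substance still performs at the single high loading chosen. As above, the useful response may have peaked lower down. Protein concentration corresponds to drug load or tag number, and mergers to release or brightness, although the mechanisms needn't match.

For this domain in this buffer, 100 μM gives droplets under 1 μm across that stick without merging. Extra bookings would collect failed contacts and might persuade us that the protein cannot form liquid droplets. Here the remedy requires no new matrix or redesigned molecule, because dilution can enlarge the droplets.

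Fusion occupies a narrow window at modest concentration. Run a pilot at about 40 μM, expecting droplets of 2–4 μm. Since that figure rests on one construct, include 20 and 80 μM at matched pH and age. Choose by size and the fraction of contacts that merge, because turbidity can be low both near saturation and far above it. Then divide 20 events by the chosen sample's hourly fusion rate to get the recording time per preparation.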